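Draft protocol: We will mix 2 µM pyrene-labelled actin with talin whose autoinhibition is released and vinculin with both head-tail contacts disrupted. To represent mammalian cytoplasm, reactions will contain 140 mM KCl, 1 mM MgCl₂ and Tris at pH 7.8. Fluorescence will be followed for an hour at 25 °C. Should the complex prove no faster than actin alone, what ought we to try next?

Comments: The mixture stands in for cytoplasm while resembling it only in part. A partial imitation can fail because the conditions it copies restrain a reaction and the ones it omits would promote it. The failure is then easily blamed on the material being tested.

The restraint here is KCl, which probably screens binding between the proteins. The omissions are warmth and neutral pH, which favour assembly and may increase the supply of nuclei. At 20 °C and pH 7.8, as little as 75 mM KCl removes detectable nucleation, so a negative in your mixture would be unsurprising. It could send you off to redesign perfectly good constructs.

Cellular salt without cellular temperature and pH can hide this activity, so change the conditions before the proteins.

1. Verify the complex in 25 mM KCl, pH 7.8, at 20 °C. Filament seeds are no substitute, as they test only the actin.
2. Run the main comparison in 100 mM KCl at 37 °C and pH 7.0, where active complex stimulates strongly. Adjust the pH warm and include actin alone.
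3. If both are negative, investigate the preparation and its activation.
4. If the warm reaction is positive, step toward 150 mM KCl at the same temperature and pH, since activity above 100 mM is unestablished.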